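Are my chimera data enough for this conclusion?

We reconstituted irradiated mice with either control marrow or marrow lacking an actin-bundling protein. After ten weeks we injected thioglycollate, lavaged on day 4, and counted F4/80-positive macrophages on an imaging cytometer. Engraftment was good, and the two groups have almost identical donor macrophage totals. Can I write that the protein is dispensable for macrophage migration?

What stands out is day 4, by which time macrophages have been both arriving and leaving. At steady state, their number equals influx divided by the per-cell loss rate, so halving both leaves your cytometer reading the same. That cancellation is plausible though unproven, but normal totals can certainly coexist with defective migration.

Make the cells leave, and measure that. On day 4, randomize each chimera group to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, having confirmed that your LPS batch clearly lowers control counts. Lavage four hours later and count live donor macrophages, excluding eosinophils. Fit log counts against marrow genotype, treatment, and their interaction. The exponentiated interaction, Q, is the knockout's LPS/PBS ratio divided by the control's, and values above 1 suggest impaired exit.

Whatever you find, also run LPS-naive macrophages through transwells with and without MCP-1, comparing the genotypes separately in each condition. Write "dispensable under these conditions" only if the confidence intervals from both assays lie within equivalence margins chosen beforehand.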